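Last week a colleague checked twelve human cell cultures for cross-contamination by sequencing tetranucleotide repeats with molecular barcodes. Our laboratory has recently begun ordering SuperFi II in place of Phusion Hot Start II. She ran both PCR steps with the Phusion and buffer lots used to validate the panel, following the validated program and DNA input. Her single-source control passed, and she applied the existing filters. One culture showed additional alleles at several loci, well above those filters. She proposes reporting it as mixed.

Her interpretation is sound. The question for a reviewer is whether the filters describe the chemistry that produced these reads.

Stutter filters can become invalid when the polymerase or its lot changes, particularly in the few cycles that attach the barcodes. Moving that step from Phusion to SuperFi II may roughly double the products that are one repeat short, and the relative increase survives consensus calling. Old filters could then let artifacts through as a second cell line.

These libraries, however, were made with the validated enzyme lot, buffer, input and cycling program. The new purchasing arrangement never touched them, and the passing control agrees with that. The existing thresholds apply, and she has no need to compare enzymes or recalibrate before reporting.

She should finish in the normal way by listing the alleles that exceed each locus threshold, confirming that the blank is clean, and comparing the extra alleles with the profiles of other lines grown nearby. She can then report the culture as mixed, set it aside and authenticate an earlier frozen stock.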